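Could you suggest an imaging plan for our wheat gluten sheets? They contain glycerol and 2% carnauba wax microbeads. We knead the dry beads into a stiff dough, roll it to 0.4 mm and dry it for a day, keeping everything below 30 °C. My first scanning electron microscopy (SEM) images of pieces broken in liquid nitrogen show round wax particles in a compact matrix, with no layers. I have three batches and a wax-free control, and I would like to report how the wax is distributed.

Your fracture images are a suitable basis for this. They would need more support if you had cast a liquid emulsion and dried it slowly. Wax can then travel to the top and bottom faces and form zones that SEM misses, so lipid-stained optical sections are needed. Your beads, however, went into a stiff dough as solids and stayed about 50 °C below their melting point. They had no fluid to move through, so they remain where kneading and rolling put them. Go ahead with ordinary SEM.

1. Take pieces from the center and edges of each batch and the control, and dry them in a desiccator at room temperature.
2. Freeze them in liquid nitrogen and snap them, some along the rolling direction and some across it.
3. Mount them with the broken edge upward and apply a thin metal coat, avoiding heating. Mount some loose beads too, as a reference for size and shape.
4. Using a low beam voltage, record the full thickness, then take closer views at preset positions across it.
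5. Count beads and the sockets left by beads that pulled out, checking against the control so that you do not count air pockets. Record the number per unit area and any clumps.
6. Summarize each batch separately, treating batches as your replicates.

Put most of your effort into sampling widely, because incomplete kneading is the likeliest source of unevenness in these sheets, and one attractive field says little about mixing. If the remaining images resemble your first ones, report that the wax beads were dispersed in a compact gluten matrix.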